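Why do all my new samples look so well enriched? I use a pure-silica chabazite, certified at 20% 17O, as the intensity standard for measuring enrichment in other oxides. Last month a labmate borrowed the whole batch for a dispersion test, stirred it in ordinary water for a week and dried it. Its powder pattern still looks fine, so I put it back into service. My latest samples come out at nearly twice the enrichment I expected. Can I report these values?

Reporting them would probably overstate every enrichment, because your standard is unlikely to be at 20% any more. Pure-silica zeolites exchange framework oxygen with liquid water at room temperature. Their hydrophobic pores need not fill: a little water enters, and Si–O–Si bonds break and re-form. The lattice survives, so diffraction cannot vouch for the label.

The exchanged fraction is f = (x − x0)/(xw − x0), where x0 and x are the framework's initial and final 17O fractions and xw is that of the excess water. Ordinary water contains almost no 17O, so x is about x0(1 − f). For chabazite stirred for a week, allow for f approaching one half. Your standard could be near 10–12%, nearly doubling your answers.

That estimate is inferred from label uptake and varies with preparation, so recalibrate by measurement. Compare mass-normalised, short-flip-angle 17O MAS intensities of the dried powder and a known standard that has stayed dry, allowing several percentage points of uncertainty. Multiply your results by the measured enrichment divided by 20%, and keep the standard dry from now on.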